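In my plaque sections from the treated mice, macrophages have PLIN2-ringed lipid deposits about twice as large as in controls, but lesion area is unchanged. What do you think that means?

Most likely the treatment has changed how macrophages store lipid, which can happen without altering lesion area. I'd consider these explanations in order:

1. The same lipid is packaged into fewer, larger droplets. Total droplet area per macrophage would be unchanged.
2. Each cell stores more, through greater uptake or esterification, or reduced lipolysis or efflux. Droplet area per cell would rise, so check plasma lipids first.
3. Crowded small droplets are merging in the image, which confocal stacks should resolve.
4. The deposits are swollen endolysosomes, which PLIN2 can appear to ring in some cultured macrophages. This is uncertain in plaques, so check single confocal slices for LAMP-2 rings before calling them droplets.

Measure droplet number and total area per CD68-positive cell, blinded, at matched anatomical levels and with the mouse as your n. Use frozen sections for lipid stains.

Bigger droplets aren't necessarily harmful, because esterification buffers toxic free cholesterol. Necrotic core area, cap thickness and filipin staining will help show whether these plaques are better or worse.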